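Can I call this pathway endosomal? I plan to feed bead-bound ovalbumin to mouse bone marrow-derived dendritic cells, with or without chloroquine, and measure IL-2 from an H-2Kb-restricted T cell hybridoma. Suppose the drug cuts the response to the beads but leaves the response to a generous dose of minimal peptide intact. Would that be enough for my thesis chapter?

Not by itself. In human monocyte-derived dendritic cells, chloroquine can lower surface MHC-I while peptide responses stay normal. The evidence is thin, so for mouse cells this is a risk to check.

Stain H-2Kb and measure viability after drug or vehicle, matching your assay's dose, duration and activation state. If both hold, read the inhibition as a processing effect. If H-2Kb drops, which may or may not weaken presentation, first try peptide diluted to match the bead response below saturation. If that response survives chloroquine, favor processing and confirm independently. Otherwise, report only chloroquine sensitivity.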